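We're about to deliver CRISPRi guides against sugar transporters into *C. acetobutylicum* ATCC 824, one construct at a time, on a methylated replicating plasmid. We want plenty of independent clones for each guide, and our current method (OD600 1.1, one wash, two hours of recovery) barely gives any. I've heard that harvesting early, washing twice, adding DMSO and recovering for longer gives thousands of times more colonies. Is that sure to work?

It's well worth trying, but it isn't guaranteed, because results differ between labs. With your strain and this kind of plasmid, the gain over a method like yours is roughly three thousandfold, so check it with one guide before preparing cells for the rest. Don't change only the harvest. That may explain most of the effect, but the other changes could account for much of it.

1. Get methylated plasmid from *E. coli* harboring pAN2.
2. Leave a dilution series of the clostridia overnight in 2×YTG at 37°C without oxygen. Transfer 10 mL from an actively growing tube into 310 mL of medium.
3. When OD600 reaches 0.2–0.25, pellet in six tubes (5,000 × g, 10 minutes, 4°C). Extra guides call for extra culture at this same density.
4. Wash every pellet twice, using 40 mL and then 15 mL of ice-cold anaerobic 270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4. Merge into two tubes ahead of the last spin.
5. Suspend the lot in about 1.6 mL of that buffer and bring it to 10% (w/v) DMSO, including for same-day use.
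6. Mix 590 µL with 10 µg or more of plasmid and chill on ice for two minutes. In a cuvette that fits the volume, deliver 2.0 kV at 25 µF and infinite resistance.
7. Add 1 mL of warm anaerobic 2×YTG, pass into a further 9 mL, and wait at least four hours at 37°C.
8. Centrifuge at room temperature, resuspend in 0.5 mL and put dilutions on selective clostridial growth medium.

Transform the same guide plasmid by your current method in parallel. Score each as colonies ÷ (µg of DNA × fraction of the transformation plated). If neither does well, check the methylation and look for oxygen getting in. Without a clear advantage, keep your current method. With one that holds up in a second batch, switch for all your guides.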